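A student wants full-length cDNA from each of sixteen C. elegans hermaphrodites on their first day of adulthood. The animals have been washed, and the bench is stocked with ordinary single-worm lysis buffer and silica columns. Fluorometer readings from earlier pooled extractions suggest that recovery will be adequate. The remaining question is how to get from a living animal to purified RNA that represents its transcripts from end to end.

A full-length cDNA arises only when an RNA molecule survives extraction unbroken. If cuts occur randomly at a rate k per nucleotide for a time t, the intact fraction of transcripts of length L is exp(−kLt). Cutting conserves mass, so concentration can remain normal while this fraction collapses.

Warm detergent and proteinase K digestion probably lengthens t by opening cells before their nucleases are disabled, although the exact cause of the damage is unconfirmed. Later shearing or purification cannot rejoin the pieces. It follows that the cuticle should be broken quickly, inside a denaturant, with no digestion beforehand. Bead milling does this with similar yield.

Start with each worm in 350 µL of guanidine-based RLT plus 1% beta-mercaptoethanol and a 5 mm RNase-free steel bead. Mill at once at room temperature, twice for 2 minutes at 20–30 Hz, reversing the rack between runs. Centrifuge at full speed for 3 minutes, then column-purify the supernatant with an equal volume of 70% ethanol.

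Because single-worm integrity is hard to measure, pilot these settings on three pools of about 30, seeking an RNA Quality Number of at least 8.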